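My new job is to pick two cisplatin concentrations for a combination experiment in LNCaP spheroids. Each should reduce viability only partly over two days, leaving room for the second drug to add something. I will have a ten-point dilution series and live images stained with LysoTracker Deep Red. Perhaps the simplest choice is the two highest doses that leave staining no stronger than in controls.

That shortcut could pass off my harshest doses as mild. Despite the dye's association with cell death, its total fluorescence falls with cisplatin dose in LNCaP spheroids at two days, with an EC50 I can expect within twofold of ATP's.

I'll treat one plate for two days, stain at 20 nM for about 8 hours, record total signal, mean signal and area, then assay those wells for ATP. If the curves diverge, I'll rely on ATP. If total fluorescence follows it, I'll pick two doses partway down the fluorescence curve.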